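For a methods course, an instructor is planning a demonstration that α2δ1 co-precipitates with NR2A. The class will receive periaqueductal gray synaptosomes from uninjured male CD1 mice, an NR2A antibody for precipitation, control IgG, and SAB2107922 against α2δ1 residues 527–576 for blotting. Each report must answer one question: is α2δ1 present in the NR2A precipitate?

**1. Is the supplied blotting antibody adequate for this task?**

Yes. It detects the NR2A-bound pool of α2δ1 in this tissue. It becomes misleading when NR2A is compared with NR1 or NR2B, because it largely misses the α2δ1 in those two precipitates and makes a common partner appear exclusive. Claims of that kind require the α2 N-terminal antibody. Here NR2A is the only bait, and the class is making no claim about absence from other precipitates. The supplied antibody will do the job without any additional check.

**2. How should the class carry out the experiment?**

Start with about 800 µg of synaptosomal protein in 2 mL of buffer containing 50 mM Tris-HCl at pH 7.5, 50 mM NaCl, 1% NP-40, and protease and phosphatase inhibitors. Keep the sample at 4 °C through two 10-second sonications and overnight solubilization. Set aside a little extract as input, then perform the NR2A and control IgG precipitations side by side.

Wash the beads and release the proteins by heating in reducing 2× Laemmli buffer at 100 °C for 10 minutes. Separate the input and both eluates on a 12% gel, transfer to 0.2 µm PVDF, and probe with SAB2107922. Reduction separates α2 from δ1, so the band to examine is the α2 chain near 150 kDa.

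**3. Suppose that band is clear in the input and NR2A lanes, while the IgG lane is clean. What should the report conclude?**

The input shows that the extract contained α2δ1 and marks where it migrates. The clean IgG lane shows that nonspecific sticking to beads or immunoglobulin does not account for the band in the precipitate. The ordinary interpretation applies, and the report should conclude that α2δ1 co-immunoprecipitates with NR2A from these synaptosomes.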